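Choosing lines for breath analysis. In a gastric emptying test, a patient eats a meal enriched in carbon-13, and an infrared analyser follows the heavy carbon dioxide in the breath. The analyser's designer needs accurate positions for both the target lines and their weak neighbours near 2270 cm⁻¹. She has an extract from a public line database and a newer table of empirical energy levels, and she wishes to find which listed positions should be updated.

The usual approach looks up both levels by their quantum numbers and substitutes the energy difference, but this trusts the P/Q/R letter to give upper J. That letter can be wrong on an otherwise accurate line. The update would then move a good position by about 2BJ, where B is the rotational constant, or roughly 16 cm⁻¹ here at J = 20.

Establish each line's identity first. Find the parent list through the reference codes, and pair records by exact lower state, wavenumber within 0.005 cm⁻¹ and intensity within a factor of two, ignoring branch, upper J and upper parity. Align temperature and abundance conventions, since carbon-13 abundance alone changes intensities about ninetyfold. Where upper labels conflict, choose the allowed level with J′ = J″ − 1, J″ or J″ + 1 whose trusted energy reproduces E″ + ν. Correct branch and parity, save the originals, and only then compare positions, without a wavenumber window.

Evidence for this fault is narrow and comes from another molecule. Count the conflicts, and use the supplied labels if they are negligible.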